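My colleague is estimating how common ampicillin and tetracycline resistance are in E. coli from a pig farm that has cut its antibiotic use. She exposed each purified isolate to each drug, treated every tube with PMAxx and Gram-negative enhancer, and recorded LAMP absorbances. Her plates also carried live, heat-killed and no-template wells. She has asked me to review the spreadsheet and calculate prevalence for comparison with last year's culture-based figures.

Most people would count the positive wells and divide by the number of isolates. Here that could create an apparent fall in ampicillin resistance. Once E. coli has seen ampicillin, dye with enhancer can suppress resistant cells as completely as heat-killed ones. Unexposed cells withstand the mixture, so her control wells would look perfect. I would mark the ampicillin negatives indeterminate and postpone the estimate until she has done the following.

1. For each antibiotic, prepare known resistant and susceptible strains near 10^7 CFU/mL. Hold them for 30 minutes at 37°C with no drug or with a final 16 µg/mL ampicillin or 8 µg/mL tetracycline.
2. Compare no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Give 10 minutes of darkness, then 10 minutes of illumination on ice. Retain the heat-killed and no-template wells.
3. Convert absorbances to (sample − blank)/(no-template control − blank). A positive exceeds the no-template mean plus two standard deviations on that scale.
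4. Select, drug by drug, the condition that leaves exposed resistant cells close to the live signal and makes exposed susceptible cells negative. This decision matters most. Ampicillin should need dye alone. Tetracycline should need the enhancer, and dropping it there could inflate prevalence by making susceptible isolates amplify.
5. Verify by qPCR, subtracting Ct without dye from Ct with dye. The difference should resemble live controls for exposed resistant cells and be larger for susceptible ones.
6. Retest the farm isolates with both exposed reference strains on every plate. If either fails, the plate is indeterminate and must be repeated. Confirm the previously indeterminate isolates by broth microdilution.

Support for these settings is narrow, and the farm's resistance mechanisms may behave differently. Even corrected calls can be wrong, so she should establish local agreement with microdilution before comparing years.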